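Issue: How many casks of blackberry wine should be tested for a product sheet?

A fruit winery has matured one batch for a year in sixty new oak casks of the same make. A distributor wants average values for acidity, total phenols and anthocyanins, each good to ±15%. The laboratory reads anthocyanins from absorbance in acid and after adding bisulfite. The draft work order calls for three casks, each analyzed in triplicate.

Give each measurement its own sample size. Three casks may cover acidity and phenols while missing the anthocyanin target badly. As pigment polymerizes, subtracting the bisulfite-resistant portion leaves a small difference that exaggerates modest variation among casks. In year-old red grape wine, its coefficient of variation (CV) can reach 30–50% while phenols vary by around 3%. Blackberry pigments may age differently, so check your own batch.

Draw separate samples from several casks and split each between your present assay and either HPLC or a pH-differential assay. Those alternatives can vary by only 3–10% in grape wine. Support for that range is slim, and nobody has established why it is lower, which makes the split samples worthwhile.

For each assay, divide the standard deviation of the cask means by their average and multiply by 100. Find the smallest n for which t × CV/√n is at most 15, taking t at 95% confidence with n − 1 degrees of freedom. A CV of 35% demands 24 casks, whereas 10% demands five. Extra readings per cask cannot close that gap. Name the chosen assay on the sheet.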